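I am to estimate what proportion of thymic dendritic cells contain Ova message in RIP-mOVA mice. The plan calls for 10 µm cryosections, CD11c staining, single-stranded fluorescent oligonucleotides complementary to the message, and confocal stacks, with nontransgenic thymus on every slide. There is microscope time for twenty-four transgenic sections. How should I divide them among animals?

Autofluorescence is the obvious worry, but the nontransgenic tissue will let me set a threshold. What gives me pause is turning a signal straight into an amount of one thing, since any second source inflates it. A polyamine coating on carbon nanotubes is overestimated from weight lost on heating, probably because the tubes burn too.

Ordinary qPCR may have that problem here. It finds Ova in several RIP-mOVA antigen-presenting subsets, including dendritic cells, but only in mature medullary epithelium in RIP-OVAhi, possibly because standard cDNA also captures antisense RNA. Restriction therefore needs evidence from the right line and strand.

But that error requires both strands to register. My probes pair with the message and cannot pair with its antisense, and nothing is copied beforehand. I am already examining the right strand in the right line.

All twenty-four sections can go to ordinary replication. I will take four spaced sections from each of six mice, score them blind, and treat each mouse as one replicate.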